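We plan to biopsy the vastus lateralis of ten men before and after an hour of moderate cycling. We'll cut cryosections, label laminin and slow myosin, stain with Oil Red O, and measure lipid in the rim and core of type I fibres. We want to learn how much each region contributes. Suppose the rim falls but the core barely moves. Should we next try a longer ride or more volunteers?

Best answer: Both options keep the same detector, and you are comparing two places that it may not see equally well. When a probe misses its target in one place, or picks up something else in another, its errors can pass for a spatial pattern. Adding samples only makes that pattern more convincing, because they all share the error.

Here the probe is Oil Red O, whose high background may hide droplets and which may also stain membrane lipids near the edge. Those explanations are unproven, but the dye does shift the apparent distribution outwards. You could dismiss the core as idle while it is supplying fuel.

Oil Red O can show a purely peripheral loss where BODIPY 493/503 shows similar losses in both regions, so restain before you recruit. Fix spare sections, with each man's two biopsies on one slide. Label fibre type and laminin, apply BODIPY for 20 minutes in darkness, and image within about a day. Calculate percentage stained area at uniform thresholds in at least 13 type I fibres per biopsy, trying both 2 µm and 5 µm rims. Then test the region-by-time interaction to see whether the two regions really change differently.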